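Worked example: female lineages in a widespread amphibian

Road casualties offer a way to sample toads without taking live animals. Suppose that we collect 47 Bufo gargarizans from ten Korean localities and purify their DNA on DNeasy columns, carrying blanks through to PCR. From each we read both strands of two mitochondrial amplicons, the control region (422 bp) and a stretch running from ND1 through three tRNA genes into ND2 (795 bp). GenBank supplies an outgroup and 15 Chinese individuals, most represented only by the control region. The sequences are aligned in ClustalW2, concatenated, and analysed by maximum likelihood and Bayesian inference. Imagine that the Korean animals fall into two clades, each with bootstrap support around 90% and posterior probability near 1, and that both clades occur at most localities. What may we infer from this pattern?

We may infer that the sampled Korean toads carry two distinct maternal lineages, and that these live side by side across much of the sampled range. Locality is therefore a poor guide to which lineage an animal belongs to.

Both clades are well supported by two methods of analysis, while reading both strands and running blanks guard against miscalled bases and contamination. We might ask whether the two fragments have different histories, in which case joining them could give a misleading tree. That would require them to be inherited separately. Here they lie on the same mitochondrial molecule, which passes from mother to offspring essentially without recombination, so they share one genealogy. The control region generally evolves faster, and separate trees might differ at weakly supported branches, but concatenation simply gives us 1,217 bp of evidence about the same history. The shorter Chinese sequences make the placement of those individuals less precise, whereas the division among the Korean animals rests on both fragments.

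The mixture could have arisen when formerly separated populations met and spread, or through the persistence of old variation in a large population. The tree alone does not choose between these histories. Nor do two maternal lineages imply two species, since their carriers may interbreed freely; that question calls for nuclear markers. What we have is good evidence for two widespread, overlapping female lines of descent.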